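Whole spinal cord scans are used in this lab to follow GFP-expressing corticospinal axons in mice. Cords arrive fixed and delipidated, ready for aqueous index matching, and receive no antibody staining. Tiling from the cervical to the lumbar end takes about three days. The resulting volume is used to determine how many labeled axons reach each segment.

1. Equilibrate cords in darkness in matching solution containing 1% (w/w) EDTP (Quadrol). It boosts GFP brightness and slows the fading that makes lumbar axons seem scarce, which low laser power alone cannot prevent.
2. Use the same concentration in the mounting agarose and bath, because it otherwise washes out.
3. Try each new medium on spare sections with and without EDTP for three days, since evidence for lasting protection is limited.
4. Keep illumination low and repeat the opening cervical tile at the end, because some signal can still be lost.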